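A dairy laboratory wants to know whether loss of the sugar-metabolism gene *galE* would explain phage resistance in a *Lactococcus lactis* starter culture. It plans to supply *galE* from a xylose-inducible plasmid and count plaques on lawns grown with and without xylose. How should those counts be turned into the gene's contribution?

Adding xylose changes both expression and medium, so the induced-to-uninduced ratio combines two effects. The medium's share can be real: in *Erwinia amylovora* CFBP1430 lacking *pgm*, 0.2% arabinose on LB alone restores infection by certain phages. That isn't established for xylose in *Lactococcus*, but it would inflate this ratio.

Therefore, plate the mutant with empty vector too, with and without xylose. Matching the medium leaves only the gene:

Gain = induced complemented titer ÷ induced empty-vector titer.

If only the complemented strain gives plaques, credit *galE*. Otherwise credit only a gain above one. If xylose rescues both equally, first try the native promoter.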